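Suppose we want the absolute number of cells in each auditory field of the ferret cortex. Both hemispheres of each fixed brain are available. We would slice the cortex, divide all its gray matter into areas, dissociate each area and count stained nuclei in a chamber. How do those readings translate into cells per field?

Most people would multiply concentration by volume and stop. However, sectioned, dissected cortex can sum to less than whole cortex, so measure recovery in ferrets.

Count one cortex unsectioned, giving W. Sum the opposite side's pieces, including white matter and trimmings within the same outline, giving S. Assuming symmetric hemispheres and uniform recovery, each field retains S/W of its cells, so its estimate is its count × W/S.

If adding those leftovers closes the gap, restore only missed gray matter. With no gap, keep the counts. If a consistent gap survives, first try each ferret's own W/S.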